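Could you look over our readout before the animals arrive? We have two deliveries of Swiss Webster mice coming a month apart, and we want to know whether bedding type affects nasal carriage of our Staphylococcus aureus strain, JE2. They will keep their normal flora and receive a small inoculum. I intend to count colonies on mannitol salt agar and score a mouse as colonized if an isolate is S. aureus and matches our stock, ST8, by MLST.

Change the scoring rule first. Vendor mice can carry their own ST8 S. aureus and may yield only that, so you could score every mouse positive without recovering JE2.

Culture noses and feces from both deliveries before inoculating, freeze any isolates, and set carrier cages aside. Keep separately caged shams from each delivery. Afterward, spa-type several colonies per mouse alongside JE2 and the residents. If a resident shares JE2's spa type, compare whole genomes. Base the bedding comparison on the proportion of mice in which JE2 itself is confirmed.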